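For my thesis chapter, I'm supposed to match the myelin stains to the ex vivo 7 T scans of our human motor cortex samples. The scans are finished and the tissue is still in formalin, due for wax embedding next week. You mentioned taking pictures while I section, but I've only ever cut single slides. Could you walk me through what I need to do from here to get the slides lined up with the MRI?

Photograph the block face before every section you keep. These pictures form a stack free of sectioning distortion, so you can match each slide to its photograph, then the stack to the MRI.

- Before embedding, check the scans, photograph each sample with a ruler, and cut an orientation notch. Keep the cutting plane close to an MRI plane, and rescan if you trim substantially.
- Face-on pictures include buried tissue, so fix the camera and a broad lamp on opposite sides, 57° from the face's perpendicular, with a lens polarizer passing the reflection. Then raise the lamp a few degrees, since exact alignment mostly shows knife lines. Lock focus, exposure and white balance, and photograph a grid in the cutting plane to correct perspective.
- Practice on spare cortex, including staining and registration. The best lamp offset varies, so look for gray/white contrast without deeper tissue showing. Identify each by anatomy, as their brightness can swap. Delay embedding if you need to.
- Cut at 8 to 10 µm, parking the handwheel identically for each picture and leaving the block clamped. Log every cut, including trimming and losses.
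- Mount a section and spares every 100 to 200 µm, always the same way up. You needn't keep continuous ribbons. Stain in balanced batches, usually with Luxol fast blue, or PLP immunostaining for fine cortical fibers.
- Scan the slides and align them to their photographs in Fiji's BigWarp. Register the stack to the MRI in 3D Slicer or ANTs, starting rigid, then affine for shrinkage, then gently nonlinear.

Check the result using vessels you didn't use for alignment. If photography proves impractical, match slides directly to resliced MRI using landmarks, accepting less certainty in depth.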